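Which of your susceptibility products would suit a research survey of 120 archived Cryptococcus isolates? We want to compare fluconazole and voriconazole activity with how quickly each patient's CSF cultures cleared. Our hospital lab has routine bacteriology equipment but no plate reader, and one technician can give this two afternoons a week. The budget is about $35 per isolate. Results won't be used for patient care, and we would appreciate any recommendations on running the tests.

I don't sell products, but I'd suggest fluconazole and voriconazole gradient strips, such as bioMérieux Etest or Liofilchem MIC Test Strips. They need no reader and take little bench time. Allow roughly $20 to $30 per isolate for two strips and agar, and get local quotes that cover controls and about 10% repeats.

Subculture each isolate twice on Sabouraud agar and check purity. Swab a 1 McFarland saline suspension onto RPMI agar with MOPS and 2% glucose, and let the surface dry before applying the strips. Use one 90 mm plate per strip, or one 150 mm plate for both. Incubate in air at 35°C and read at 72 hours, at about 80% inhibition, ignoring microcolonies within the ellipse. Include Candida parapsilosis ATCC 22019 or C. krusei ATCC 6258 in each run, read at the manufacturer's specified time.

Setting up on Tuesday and reading on Friday fits your staffing, with subcultures started on those same afternoons. Batches of 15 would take eight weeks, plus time for revival and repeats. Photograph the plates, keep the technician blind to clearance results, and have a second person read a subset.

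Sensititre YeastOne is a good alternative if you want more drugs, as it is read visually by colour change, but it may exceed your budget. Manual CLSI broth microdilution is better for comparison with published reference data, though it takes more labour. Consider sending 15 to 20 isolates, including those with the highest MICs, to a reference laboratory for confirmation.

Use each patient's pretreatment isolate and analyse log2 MICs, since Cryptococcus has no established clinical breakpoints for these azoles. Compare them with the slope of log CFU decline if you have quantitative cultures, or otherwise with time to a negative culture. Account for baseline fungal burden and induction regimen, because amphotericin and flucytosine can easily obscure any relationship with azole MIC.

If money allows, run a second fluconazole plate for about 20 isolates in 5% CO2 at 35°C, since tissue levels of CO2 can make C. neoformans more susceptible to triazoles. Check that the lawn grows adequately, as CO2 alone slows some isolates. Whether these MICs track clearance better is uncertain, so keep the air values as your main analysis.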